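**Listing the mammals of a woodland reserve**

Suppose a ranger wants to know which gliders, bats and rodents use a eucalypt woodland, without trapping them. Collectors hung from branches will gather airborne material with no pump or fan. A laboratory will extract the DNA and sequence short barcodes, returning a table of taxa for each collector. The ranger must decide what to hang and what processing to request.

Choose collector and kit together. Hang dry 7.5 × 7.5 cm cotton gauzes on steel rings for two days, preferably more than twelve. Request DNeasy Blood & Tissue extraction and separate Mamm02 and V12S-U amplifications.

In Queensland urban wetland sampling over two winter days, this detects about twice as many taxa as smaller, differently mounted paraffin gauze with its best kit, Zymo Quick-DNA. Extracting the cotton with Zymo forfeits nearly all the gain. The effect is unconfirmed in woodland, so pilot both collectors together, keeping cotton with Blood & Tissue as the default.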